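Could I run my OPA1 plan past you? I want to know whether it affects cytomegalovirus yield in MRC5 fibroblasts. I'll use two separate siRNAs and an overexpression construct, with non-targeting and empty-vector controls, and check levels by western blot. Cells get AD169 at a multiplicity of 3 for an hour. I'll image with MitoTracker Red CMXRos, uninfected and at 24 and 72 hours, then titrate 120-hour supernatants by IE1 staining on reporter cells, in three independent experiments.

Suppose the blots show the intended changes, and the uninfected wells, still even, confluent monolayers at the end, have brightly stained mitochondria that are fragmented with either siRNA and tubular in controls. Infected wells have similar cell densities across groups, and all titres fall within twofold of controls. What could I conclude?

Loss of OPA1 can promote apoptosis, so cell death could in principle distort both morphology and yield. However, shifting yield twofold through cell loss would take roughly half the cells. Confluent uninfected monolayers and similar infected densities leave no room for that, and bright CMXRos staining indicates that the mitochondria remain polarised. Fragmentation with two independent siRNAs is therefore best attributed to impaired fusion.

Knockdown could also fade before virus is made. Silencing typically lasts roughly five to seven days in barely dividing fibroblasts, while AD169 release becomes substantial at about 72 hours and continues through 120. Some late recovery is possible, but it would have to be early and extensive to conceal a strong requirement, which is unlikely given the blots and fragmented mitochondria.

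A multiplicity of 3 infects about 95% of cells, so the experiment measures essentially one round of production. By 120 hours, accumulation may be levelling off, allowing a modestly delayed culture to catch up. That limits claims about kinetics and spread, but would hardly conceal a tenfold loss of productive capacity.

The supported conclusion is that OPA1 depletion sufficient to fragment mitochondria, or overexpression at the level achieved, has no effect larger than about twofold on extracellular AD169 yield at 120 hours in these cells. This fits with cytomegalovirus itself fragmenting mitochondria during infection. Smaller effects and a role for residual OPA1 remain possible, and the overexpression result carries weight in proportion to the fraction of cells expressing the construct.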